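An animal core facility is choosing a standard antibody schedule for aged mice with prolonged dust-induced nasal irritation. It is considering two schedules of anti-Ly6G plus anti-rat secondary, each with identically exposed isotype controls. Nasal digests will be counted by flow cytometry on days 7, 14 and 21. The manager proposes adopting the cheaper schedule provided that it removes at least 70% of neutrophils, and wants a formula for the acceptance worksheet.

Begin with what the cytometer counts. Nasal neutrophils comprise Siglec-F+ and Siglec-F− cells. Call their mean control counts on a given day P and N, so the control total is P + N.

Let treatment reduce them by fractions a and b. The treated total is then P(1 − a) + N(1 − b).

Overall fractional depletion is therefore:

D = 1 − [P(1 − a) + N(1 − b)] / (P + N) = (Pa + Nb) / (P + N).

Writing f = P / (P + N) gives:

D = fa + (1 − f)b.

The total is thus a weighted average, from which a and b cannot be recovered. It is adequate when they are similar or f is tiny. Neither can be assumed here, because weeks of treatment can suppress nasal Siglec-F+ cells more dependably than the rest.

Suppose, purely for illustration, that f = 0.6, a = 0.95 and b = 0.40. Then D = 0.73. The schedule passes although most Siglec-F− cells remain, and a client could wrongly rule out their involvement. All three inputs can also change between harvests.

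The worksheet must therefore estimate a and b directly:

1. Label circulating cells with intravenous anti-CD45 shortly before collecting nasal tissue.
2. Stain surface markers, then fix and permeabilise to stain Ly6G, whose surface epitope is occupied.
3. Gate live, single CD11b+ Ly6G+ leukocytes without the intravenous label, retaining CD11c+ and Siglec-F+ events.
4. Partition them by Siglec-F using a fluorescence-minus-one control, and record absolute counts, percentages and totals.
5. For every subset, day and schedule, compute 100 × (1 − mean treated count / mean matched control count), with a confidence interval.
6. Apply the 70% requirement to each subset at each harvest, and state which populations a schedule depletes and for how long.

The algebra always holds, but the biological difference rests on limited, conflicting evidence and has no established mechanism. The facility should use these measurements to learn whether it occurs in its aged mice.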